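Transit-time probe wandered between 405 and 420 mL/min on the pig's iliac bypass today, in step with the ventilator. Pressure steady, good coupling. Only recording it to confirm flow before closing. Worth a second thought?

No. A swing of under 4% in step with the ventilator is normal, because each breath slightly changes venous return and stroke volume. Record a mean of about 410 mL/min and go ahead and close.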